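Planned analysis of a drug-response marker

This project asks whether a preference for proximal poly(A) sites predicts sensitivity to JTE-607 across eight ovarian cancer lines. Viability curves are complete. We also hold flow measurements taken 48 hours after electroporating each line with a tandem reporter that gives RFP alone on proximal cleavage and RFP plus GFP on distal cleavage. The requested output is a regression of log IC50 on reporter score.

The predictor will be remeasured before fitting. Transient reporters can compress real differences between lines, so a useful marker could appear unrelated to drug sensitivity. For each line, we will establish three piggyBac-integrated reporter pools and three control pools lacking the proximal site, allowing roughly two weeks for selection and plasmid loss. The regression will use control-subtracted median log2(RFP/GFP), averaged across pools. The evidence behind this precaution is sparse and offers no factor for correcting the electroporation scores. We will verify the ordering of lines by endogenous 3′-end sequencing.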